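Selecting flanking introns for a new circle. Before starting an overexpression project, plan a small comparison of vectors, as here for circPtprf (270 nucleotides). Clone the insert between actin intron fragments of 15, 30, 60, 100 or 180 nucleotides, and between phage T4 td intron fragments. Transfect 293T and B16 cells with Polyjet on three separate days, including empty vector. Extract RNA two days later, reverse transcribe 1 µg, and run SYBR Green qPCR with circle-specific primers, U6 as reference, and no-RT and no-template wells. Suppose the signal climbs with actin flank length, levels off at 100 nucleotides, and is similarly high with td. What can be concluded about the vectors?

The same insert and primers are used throughout, so amplification efficiency and any repeated copying of the small circle by reverse transcriptase should largely cancel between vectors. Empty vector measures the endogenous circle, and the no-RT wells cover plasmid carryover.

One concern is that shortened or phage introns could join the wrong positions. Spliceosomal joining is fixed by splice-site sequences, and the td intron selects its sites by base pairing, so both are normally precise. A branch point, polypyrimidine tract and acceptor need roughly 20–40 nucleotides. Flanks of 15 or 30 are therefore cramped, whereas 100 leaves ample room, which fits the observed rise. Poor flanks should mainly give less product. To overturn a severalfold advantage, incorrect junctions or linear concatemers would have to make up most of the amplifiable RNA from the better vectors. That is possible but unlikely, although td designs can leave a short exon scar by construction.

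The plateau could also reflect saturation of the assay. However, 1 µg of RNA represents roughly 50,000–100,000 cells, and even 10,000 circles per cell amounts to only about 0.1 ng, or one to two femtomoles. That is far below the picomoles of primer and nanomoles of nucleotides in reverse transcription. More template would simply lower the Ct. A ceiling set by transcription or processing in the cells is more plausible, and would be a real property of the vectors.

The reasonable conclusion is that longer actin flanks improve circPtprf output up to about 100 nucleotides, that 180 adds nothing detectable, and that td performs comparably under these conditions. The 100-nucleotide actin vector is the sensible compact choice. Sequencing its junction and checking RNase R resistance are appropriate confirmation before the main project, and are expected to support that choice.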